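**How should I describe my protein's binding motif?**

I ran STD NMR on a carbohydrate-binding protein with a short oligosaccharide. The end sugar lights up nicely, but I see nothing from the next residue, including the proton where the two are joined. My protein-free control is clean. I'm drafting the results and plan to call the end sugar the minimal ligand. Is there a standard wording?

For now, write "STD signals were detected only from the terminal residue." Its neighbour might still form around a third of the interface, because hydroxyl contacts aren't directly detected and the closest protons may be lost in overlap. A quiet linkage proton doesn't exclude that.

To claim a minimal ligand, compare your oligosaccharide with the end sugar's methyl glycoside and a linkage isomer, using equal concentrations and settings. If they all bind, your claim holds. If only the original does, the motif probably includes the next residue and its linkage.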